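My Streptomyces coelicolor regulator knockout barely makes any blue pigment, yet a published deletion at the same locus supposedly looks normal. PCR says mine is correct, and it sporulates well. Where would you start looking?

I'd start by growing your mutant, its own parent and, if possible, the published strain side by side on the medium used for that strain. Actinorhodin is very sensitive to medium and background, so both results could be right. Use equal spore inocula and several independent mutants, add R5 or R2YE plates, and follow them for a week at 30 °C. The pigment is only blue at alkaline pH, so compare 1 M KOH extracts at 640 nm too.

If the difference holds, my main suspect is a second mutation, which your PCR wouldn't see and good sporulation doesn't exclude. Independent clones that disagree would point that way. The deciding test is to restore the gene with its own promoter on an integrating vector such as pSET152 or pMS82. Include the empty vector, because integration itself can alter antibiotic production.

If pigment returns, your phenotype is real, and I'd compare the two alleles and parents. The published deletion may leave a functional fragment, or its background may mask the effect. If yours is a two-component regulator, check whether they also removed its kinase, since a kinase left alone might reduce pigment by phosphorylating other regulators. If they did, delete it in your mutant and see whether the blue comes back.

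If complementation fails, check whether your cassette or deletion boundaries disturb a neighbouring gene, particularly if all your clones agree. RT-qPCR will show that, and an unmarked in-frame deletion should fix it. Otherwise, sequence mutant and parent, looking at the act cluster, its known regulators and the chromosome ends, and remake the knockout from a fresh, well-pigmented stock.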